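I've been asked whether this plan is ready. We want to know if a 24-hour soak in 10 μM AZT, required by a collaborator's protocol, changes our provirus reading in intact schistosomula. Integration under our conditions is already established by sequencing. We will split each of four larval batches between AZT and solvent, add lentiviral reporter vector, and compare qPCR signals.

Variation between batches would be the obvious objection, but each batch supplies both arms.

I pause at giving an antiretroviral to whole worms. A drug in the medium may never become active at its target, and schistosomula can keep their full provirus signal under AZT, possibly because they exclude or expel it. That misleads anyone who takes an unchanged signal to mean that nothing integrated.

But are we drawing that inference? Integration is settled, and we're asking only whether this soak shifts this reading. If the worms keep AZT out and the signals match, then "no detectable change" is the correct answer for our collaborator, whose larvae will get the same soak.

I'll approve the plan as written, compare the arms within each batch, and report the ratio with its confidence interval.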